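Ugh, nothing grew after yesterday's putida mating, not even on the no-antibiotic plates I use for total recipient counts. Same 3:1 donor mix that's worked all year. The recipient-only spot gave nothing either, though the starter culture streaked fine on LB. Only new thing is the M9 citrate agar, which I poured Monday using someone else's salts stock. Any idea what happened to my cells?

It's almost certainly the new plates. Your recipient grew on LB but failed on M9 citrate even without donor or antibiotic, so the mating itself may have been fine. I'd suspect these, in order:

1. The salts were incomplete or a different strength than you assumed. Some stocks omit ammonium chloride, and magnesium is normally added separately. Check the owner's recipe, aiming for 1× salts with about 19 mM ammonium chloride and 2 mM magnesium sulfate.
2. The pH is wrong, from a phosphate mix-up or using citric acid in place of sodium citrate. Press a pH strip onto the agar, which should read about 7.
3. The citrate was left out. Repour with about 0.2% trisodium citrate, adding your usual trace elements.

To confirm, streak the starter on a Monday plate, on LB, and on M9 citrate made with trusted salts. You can also spread cells on a suspect plate and add separate drops of ammonium chloride, magnesium sulfate and citrate, since growth around one identifies what's missing.

If any mating suspension remains, refrigerate it and replate on good medium, or use Pseudomonas isolation agar or cetrimide agar with your antibiotic. Cells on yesterday's plates may be recoverable by washing them off, though I'd repeat the mating for a library or accurate frequencies. Keep those plates another day too, as growth on minimal medium can be slow.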